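Measuring a drug in rat retina requires peeling it cleanly from the pigmented layer behind. Brief formalin fixation helps, but seems likely to wash the drug out. For the few drugs checked, pigmented eyes lose surprisingly little, for unknown reasons. A treatment can transform a specimen yet spare the thing being measured.

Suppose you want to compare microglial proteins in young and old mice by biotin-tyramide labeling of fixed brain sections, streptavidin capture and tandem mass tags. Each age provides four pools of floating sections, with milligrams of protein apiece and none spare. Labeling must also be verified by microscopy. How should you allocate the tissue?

Verification also alters a specimen, but a small anchored tag may persist. Here staining corresponds to fixation, and biotin to the drug. Assuming that avidin in the stain blocks capture permanently would cost a quarter of your tissue. Unlike the drug, biotin is covalently attached and needs uncovering, which hot detergent probably achieves by denaturing avidin. Sections handled as follows remain usable replicates.

1. Biotinylate all pools alike, quench in 3% hydrogen peroxide for an hour, and wash.
2. Stain one pool per age with avidin-biotin-peroxidase for 30 minutes, wash, and develop Deep Space Black. Image without permanent mounting.
3. Sonicate each pool separately in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, then heat at 99 °C for an hour.
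4. Capture at 2% SDS, giving each pool its own tag channel.
5. Confirm that stained pools cluster with their unstained counterparts.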